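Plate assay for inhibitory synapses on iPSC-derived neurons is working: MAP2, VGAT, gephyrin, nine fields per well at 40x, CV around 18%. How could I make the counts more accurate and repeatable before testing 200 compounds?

I would first find out where the 18% comes from, although it is already workable for a screen. Use existing images to compare variation between fields, wells and plates. If fields dominate, increase to 16 to 25 per well. If wells dominate, look at plating, clumping and evaporation, and fill the outer wells with buffer. Gentle automated washing and one cryopreserved batch of neurons also help.

For accuracy, count gephyrin puncta apposed to VGAT within a MAP2 mask dilated by about 0.5 to 1 µm, and divide by dendrite length, scoring somata separately. Take three to five confocal planes about 0.5 µm apart, with water immersion if available. Check the detection against roughly 20 blindly annotated fields, estimate chance pairing by shifting one channel a few microns along the dendrites, and then lock the settings.

Keep nuclear counts, dendrite length, and each marker's puncta density and intensity as separate outputs. Otherwise, a toxic compound that shortens dendrites can look like a hit.

Before screening, run vehicle wells and about 20 compounds on two separate days to see whether the effects repeat. Include a control that should move the readout, such as gephyrin knockdown. At your present CV, four wells give a standard error of about 9%, so changes of 30 to 40% are realistic targets. Spread those replicates across plates in randomized positions, normalize to 8 to 12 vehicle wells per plate, and match DMSO throughout, ideally at 0.1% or less. Reserve enough of each antibody lot for the whole screen, and confirm hits with dose responses in an independent differentiation.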